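How can a mutant fly seem long-lived without living unusually long? Its control stock may be dying early from an unnoticed infection, probably Nora virus. Repeating the comparison only repeats the error, because the infection stays with the stock.

A drug-controlled gene switch can likewise seem broken when it is sound. The human cell line HGrC1 retains an activator from its immortalization that turns the switch on without the drug. The mechanisms differ, but each stock carries something that gets blamed on the experiment.

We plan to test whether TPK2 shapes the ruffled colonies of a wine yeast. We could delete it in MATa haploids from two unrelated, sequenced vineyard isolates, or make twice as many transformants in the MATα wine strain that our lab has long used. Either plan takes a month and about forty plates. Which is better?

The second plan stakes everything on one stock with an unexamined past.

| Role | Flies | Human cells | Yeast |
|---|---|---|---|
| Trusted stock | Control line | HGrC1 | House strain |
| Hidden contribution | Infection | Resident activator | Possible mutation |
| Wrongly blamed | Mutant gene | Switch | TPK2 alone |

Extra transformants would all inherit any such mutation, which could exaggerate or mask the deletion's effect. Unlike an infection, it would need repairing or crossing out.

For the wine strain this is only a suspicion, but it is established in Σ1278b yeast. There MLY40α, unlike its partner MLY41a, has a premature stop in RIM15. The parent looks nearly normal, yet normally mild TPK2 or MGA1 deletions strip away much of its structure. MATα also has a smaller, independent smoothing effect.

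Take the two isolates. Check their sequences for stops and frameshifts, particularly in RIM15, before deleting anything. Score each knockout blind beside its own parent, with mating type and ploidy matched. If the backgrounds disagree, look for a modifier before crediting TPK2 alone.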